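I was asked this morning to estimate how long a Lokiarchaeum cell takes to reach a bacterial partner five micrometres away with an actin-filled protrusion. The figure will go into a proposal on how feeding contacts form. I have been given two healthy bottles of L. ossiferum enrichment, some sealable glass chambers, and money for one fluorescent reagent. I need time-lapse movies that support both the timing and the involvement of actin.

Ordinarily I would buy the best eukaryotic probe and time the glowing tips, but that reputation says little about Asgard actin. FastAct_X or SiR-actin would leave these cells almost dark. I will buy original SPY650-FastAct and allow a minimum of three hours at 1:1,000, purely to locate actin. Because it slows protrusions, it could roughly double my apparent reaching time. The evidence for that factor is thin, so I will compare stained and unstained samples from one bottle. The proposal gets five micrometres divided by the unstained, phase-contrast speed, assuming steady growth toward the partner.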